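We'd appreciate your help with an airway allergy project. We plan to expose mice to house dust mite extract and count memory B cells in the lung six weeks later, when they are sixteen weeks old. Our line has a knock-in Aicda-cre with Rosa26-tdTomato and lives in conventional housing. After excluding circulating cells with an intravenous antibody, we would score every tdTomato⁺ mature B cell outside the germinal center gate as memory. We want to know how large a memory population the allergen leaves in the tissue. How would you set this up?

First find out whether your B cells turn red before they mature. In young, unimmunized, specific pathogen-free BAC Aicda-cre/Rosa26-LacZ mice, splenic transitional T2 cells bear the label about as often as mature B cells, so it doesn't establish memory by itself. Results are not uniform across labs, and your driver, reporter, age and housing all differ. Take the following as a starting point, with the check deciding your gate.

1. Set aside about three unexposed sixteen-week-old mice of your line, with a Cre-negative littermate to position the tdTomato gate.

2. Examine their spleens, even though your question concerns the lung. Record the labeled fraction of CD93⁺ T2 cells, b, and of mature non-germinal-center B cells, f. Measure germinal center labeling too, using Peyer's patches if the spleen has too few such cells.

3. Compare b with f. The ratio b/f gives a rough, unvalidated idea of how much mature labeling dates from development. Responses to commensal or self antigens could also supply labeled cells, so don't use it to correct your lung counts.

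4. If b is near zero and germinal center cells label well, keep your planned gate.

5. If b is substantial, treat tdTomato⁺ mature cells as a parent population. Simply excluding CD93⁺ cells would leave in any naive cells that matured with the label already on. The first thing to try is requiring IgG or IgA, or, for IgM⁺ cells, CD73, CD80 or PD-L2. In spleen samples, those IgM⁺ cells must also lie outside the marginal zone gate. The purity of this selection, and how much memory it misses, remain unproven.

6. To assess enrichment, you can sequence the JH4 intron and compare mutations per base with those of unlabeled B cells and labeled germinal center cells. This won't give purity, because even cells currently expressing AID can be mostly unmutated.

7. Fix the definition before comparing exposed and unexposed lungs. If b approaches f, count only cells with independent evidence of memory, and accept leaving some true ones out.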